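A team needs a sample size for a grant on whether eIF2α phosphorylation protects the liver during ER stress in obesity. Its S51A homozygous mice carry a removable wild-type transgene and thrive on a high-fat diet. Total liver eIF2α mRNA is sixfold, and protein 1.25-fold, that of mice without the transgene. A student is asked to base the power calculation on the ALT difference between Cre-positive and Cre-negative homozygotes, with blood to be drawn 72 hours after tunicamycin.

Question 1. Which difference belongs in the power calculation?

Use the difference between Cre-positive homozygotes and Cre-negative heterozygous littermates carrying the transgene. Rescued homozygotes can thrive until challenged and then suffer lethal liver injury. The proposed comparison may thus set two impaired groups against each other, shrinking the effect and inflating the number of mice requested.

Question 2. Does the expression data justify treating rescued homozygotes as normal?

It does not. Their wild-type share is about (R − 1)/R, where R is the protein fold change. Here that is 0.25/1.25, or 20%, compared with a nominal 50% in heterozygotes. Using mRNA would misleadingly give 83%. The estimate presumes unchanged mutant protein, and the share needed for protection is unknown, so only a challenge can settle it.

Question 3. What must happen before the number is fixed?

Pilot homozygous and heterozygous carriers, with and without Cre, across 72 hours, using frequent observation and humane endpoints. Compare phosphorylation, CHOP, ALT and survival. Choose a sampling time before any group declines, perhaps within the first day, and use that time's difference and variance. Adding mice cannot repair an endpoint that the homozygotes do not live to reach.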